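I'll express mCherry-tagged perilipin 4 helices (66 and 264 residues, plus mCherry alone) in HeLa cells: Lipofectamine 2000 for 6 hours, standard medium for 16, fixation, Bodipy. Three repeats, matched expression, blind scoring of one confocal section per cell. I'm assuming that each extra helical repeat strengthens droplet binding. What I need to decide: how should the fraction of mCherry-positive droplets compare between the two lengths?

Your constructs contain two and eight of the 33-residue repeats. Matching mCherry intensity matches molecule numbers, so equal numbers bound give equal signal, and the longer helix gets no brightness advantage. It does occupy more surface per molecule, which could make it dimmer if both saturated the droplets. That would require the short helix to bind strongly, which is unlikely with only two of these weakly hydrophobic repeats.

The fusions might also change droplet size or number, and this would not necessarily cancel, since the stronger binder should have more effect and larger droplets are easier to score. However, reversing the ranking would take a large shift towards unscorable droplets. After about 22 hours without added fatty acid, I would expect modest changes at most, and your Bodipy counts and diameters against mCherry alone will show them.

You should expect a clearly higher fraction of mCherry-positive droplets with the 264-residue helix. The 66-residue version will probably be mostly cytosolic and may score close to mCherry alone. Do not expect a fourfold ratio in particular, because binding energy accumulates across repeats, while the scored fraction has both a detection threshold and a ceiling.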